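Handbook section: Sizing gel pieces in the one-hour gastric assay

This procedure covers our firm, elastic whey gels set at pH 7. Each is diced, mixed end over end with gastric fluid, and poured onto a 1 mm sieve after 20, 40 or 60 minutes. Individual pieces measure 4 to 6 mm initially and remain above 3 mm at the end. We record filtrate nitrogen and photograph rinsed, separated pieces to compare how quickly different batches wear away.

Separating pieces before photography causes trouble when fragments small enough to pass a sieve stick into clumps that cannot, as minced pH 3 whey gel may do. In that case, undisturbed digesta must be imaged first. In this assay, each piece stays at least three times as wide as the openings and is retained whether or not it touches another. Use the ordinary procedure.

1. Set up replicate imaging and sieving tubes for each time, plus blanks without gel. Separate tubes keep handling for the camera from altering the nitrogen result, and blanks account for nitrogen from the enzyme.
2. Weigh the gel and determine its nitrogen content. This supplies the denominator for passage.
3. Record pH at each sampling. A neutral gel can pull the digest upward and suppress pepsin, making a batch appear resistant.
4. Dilute the imaging sample, separate the pieces and photograph them with a scale. Clear outlines give the best measure of shrinkage.
5. Calculate d = 2√(area/π) for every piece and report the area-weighted median. A common size measure allows irregular pieces to be compared over time.
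6. Drain the sieving tube through the mesh and apply a small, fixed rinse. Unequal rinsing would recover unequal amounts of dissolved protein.
7. Weigh filtrate aliquots without delay, because evaporation biases nitrogen upward. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.
8. Measure free amino groups in the digest. These help separate protein breakdown from simple leaching.

Read low passage as the expected result of large pieces staying on the mesh. Rising filtrate nitrogen represents dissolved protein and fine material shed by those pieces, and it can be compared directly with the shrinkage seen in the photographs.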